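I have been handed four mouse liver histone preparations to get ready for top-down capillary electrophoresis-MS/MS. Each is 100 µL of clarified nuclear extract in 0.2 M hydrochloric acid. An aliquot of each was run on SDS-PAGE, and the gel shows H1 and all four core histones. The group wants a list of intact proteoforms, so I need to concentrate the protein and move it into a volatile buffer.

My default is acetone precipitation, so I should think about when that goes wrong for histones. The troublesome samples are those eluted from gel slices into basic SDS buffer. There, H1 can disappear and satellites spaced by +98 Da can appear, probably because base condenses acetone into products that react with protein. Ice is no dependable protection, and I would precipitate such samples with about 25% trichloroacetic acid.

These tubes hold hydrochloric acid extracts, though. Only the aliquots went through the gel, and the material I am processing has no base to drive that chemistry. Acetone will do.

I will add eight volumes of cold acetone, leave the tubes overnight at −20 °C, and spin at 16,000 × g for 10 minutes at 4 °C. Then I will wash twice with cold acetone and air-dry. The ammonium acetate goes in once the solvent has evaporated. As with any precipitation, I will run equal fractions of input and redissolved pellet on a gel before booking the instrument.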